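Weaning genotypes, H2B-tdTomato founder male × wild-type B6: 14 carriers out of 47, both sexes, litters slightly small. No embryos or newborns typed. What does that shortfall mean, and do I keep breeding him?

Keep breeding him. The likeliest explanation is germline mosaicism, which is common in founders. Your 14 of 47 is 30%, below the expected half by more than chance comfortably explains (p about 0.01), but a founder need not transmit at 50%.

The alternative is that some carriers die before weaning, perhaps from high H2B-tdTomato expression. Slightly small litters fit that, but are weak evidence without matched B6 controls, and weaning counts cannot separate the two. Check ear punch fluorescence against your PCR too, in case you are missing carriers.

The next generation is the best test, because F1 carriers are not mosaic. Cross three or four carrier sons to wild-type females, count pups at birth and weaning, and genotype any found dead. About half carriers among 60 to 100 pups, with normal litters, means the line transmits properly. Record each son separately, since the founder may have more than one insertion.

If the shortfall persists, type embryos around E12.5 and count resorptions. Half carriers at that stage points to later loss, while a deficit with excess resorptions points to earlier death. In either case, switch to a dimmer line or another founder. Keep this male until his sons have proved fertile, and watch a few carriers into adulthood before expanding.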